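Mapping the fine periodic structure of muscle is a job for small-angle X-ray scattering. Users who first embed their tissue in Technovit 9100 resin, however, map something altered. The filament spacing contracts, and the collagen peaks may be lost by an unexplained route. Scanning fresh and processed pilot pieces exposes both changes.

On any instrument, the preparation helps determine the dimensions that you record, so we ask users to choose it with the measurement in mind.

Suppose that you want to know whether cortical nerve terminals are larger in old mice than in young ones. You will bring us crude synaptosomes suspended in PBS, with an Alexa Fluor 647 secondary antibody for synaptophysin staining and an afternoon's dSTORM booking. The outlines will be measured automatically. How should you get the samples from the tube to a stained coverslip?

You too need a native size from material that must first be stabilised. Your fixation is the counterpart of embedding, although loose particles tend to err in the other direction, because crosslinking can unite them. Small clusters would be reported as big terminals, and rejecting obvious lumps would leave the doublets in.

Formalin alone is a good choice for the muscle, but that advice does not carry over. Formaldehyde itself clumps synaptosome suspensions, even after just ten cold minutes and a glycine quench. Its reversible chemistry is probably responsible.

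We recommend the crosslinker EGS. Pass the ice-cold suspension once through a 27-gauge needle, and add fresh 100 mM EGS in dry DMSO to reach a final concentration of 2–2.5 mM, that is, a 1:50 to 1:40 dilution. After ten minutes, quench with 50 mM glycine for thirty minutes at 4°C. An hour on polylysine glass attaches the particles by their negative charge, with no spin. Avoid extra pelleting and delays, which cause aggregation regardless of fixative. Please bring an equally loaded unfixed coverslip for brightfield comparison, and a VGLUT1/VGAT stain, in which double-positive particles would suggest aggregates.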